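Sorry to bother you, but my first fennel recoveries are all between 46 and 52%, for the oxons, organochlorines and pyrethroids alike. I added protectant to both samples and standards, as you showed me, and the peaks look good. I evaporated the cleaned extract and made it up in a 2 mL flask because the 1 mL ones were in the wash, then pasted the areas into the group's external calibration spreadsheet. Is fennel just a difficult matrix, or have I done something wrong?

It's almost certainly just the 2 mL flask, and your extraction is probably fine. If the spreadsheet assumes a final volume of 1 mL, your extracts are half as concentrated as it expects, and external calibration can't compensate for that. Doubling your results gives 92 to 104%, which is very good. A difficult matrix would be unlikely to affect such different compounds so evenly.

Look for the final volume in the spreadsheet, which may be buried in a formula or dilution factor. Save your own copy, change it to 2 mL and check one result by hand: multiply the vial concentration by 2 mL, then divide by the amount of spike in the aliquot you evaporated. Note the flask change in your lab book. There's no need to re-extract, provided the areas fall within your calibration range, though the quantification limit in the fennel doubles for this batch.

If the sheet already uses 2 mL, check the aliquot volume and spiking solution concentration for another factor of two. If those are right too, spike a finished blank extract. A result near 100% points to a loss during preparation, while 50% points to the standards or calibration.

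And it's no bother at all. Mentioning the flask is what made this easy to trace.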